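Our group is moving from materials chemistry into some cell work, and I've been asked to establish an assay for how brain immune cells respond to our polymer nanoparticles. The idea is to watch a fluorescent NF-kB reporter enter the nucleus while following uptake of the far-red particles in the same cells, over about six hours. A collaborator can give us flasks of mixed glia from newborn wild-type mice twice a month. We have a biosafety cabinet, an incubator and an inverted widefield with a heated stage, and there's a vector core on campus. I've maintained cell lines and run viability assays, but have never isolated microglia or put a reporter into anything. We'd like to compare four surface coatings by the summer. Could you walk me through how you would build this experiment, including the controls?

I'd harvest the microglia and introduce a p65-GFP reporter with AAV-DJ, a standard viral vector that can label these cultures within two days with little activation. Avoid plasmid transfection, which itself activates them. Arrange biosafety approval and ask the core for purified, single-stranded virus with a CBh promoter. Practice on BV-2 cells while you wait.

Around day 14, shake the flasks at 180 rpm for one to two hours at 37°C. Plate the floating microglia at about 50,000 per square centimeter on poly-D-lysine-coated glass, using half fresh medium and half filtered flask medium with 10 ng/mL CSF1, and check purity with Iba1. Add virus the next day and image two days later. Results vary between labs, so pilot 5 × 10^4 vector genomes per cell and threefold either side, counting labeled cells. Choose the lowest dose giving visible, cytoplasmic p65, since excess p65 distorts signaling.

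If labeling is poor, use lentivirus with a moderate promoter such as PGK. Transduce confluent flasks overnight around day 8, piloting 1, 3 and 10 infectious units per cell. Harvest five to seven days later and rest the cells for 24 to 48 hours.

Your stage needs humidity and 5% CO2, or HEPES-buffered medium protected from evaporation. In phenol red-free medium, record a 30-minute baseline, add particles, and image both colors every five minutes at 40x with autofocus and minimal light. Pilot 1, 10 and 100 µg/mL, holding serum constant because it coats the particles. Measure each cell's nuclear to cytoplasmic p65 ratio and particle signal, using minimal Hoechst to outline nuclei.

Include vehicle imaged identically, 100 ng/mL LPS as a positive control (expect nuclear entry within an hour), free dye, particle-free filtrate and an endpoint viability stain. Compare Il1b and Ifit1 transcripts with and without virus to catch activation by the vector. Test every particle batch for endotoxin, with a spike recovery control, because contamination easily masquerades as a coating effect. Also check each coating's brightness and aggregation in medium, and confirm internalization by confocal, since widefield also counts surface-bound particles.

Run all four coatings side by side in at least four independent preparations, treating each preparation as one replicate. Stain untransduced cells for endogenous p65 at 0, 0.5, 1, 3 and 6 hours too. This validates the reporter and can deliver your comparison by summer if the virus is delayed.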